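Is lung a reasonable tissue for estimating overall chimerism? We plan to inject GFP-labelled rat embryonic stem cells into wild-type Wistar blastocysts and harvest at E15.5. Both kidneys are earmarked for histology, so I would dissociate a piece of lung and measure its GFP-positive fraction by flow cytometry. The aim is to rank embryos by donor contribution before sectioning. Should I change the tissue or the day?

Both choices are fine. The case for changing them arises when rat cells are put into mouse embryos to replace missing kidneys. In Osr1-null mice, rescue takes more than roughly 30–40% rat cells in the tail, and embryos with a heavy rat contribution fail to get past E14.5. A later harvest can then miss the rescues. Rat cells also populate the mouse kidney poorly, and tail reflects their contribution there better than lung does.

Your Wistar hosts are rats, the same species as your donor cells. Such chimeras reach E15.5 with two kidneys, and donor contribution is similar in lung, tail and kidney. Moving the harvest forward would just give you smaller specimens, while switching to tail would give you much the same estimate.

Prepare a single-cell suspension from each lung, gate on live single cells, and set the GFP boundary using an uninjected embryo. Divide GFP-positive cells by all gated cells and rank the embryos on that figure. Keep your E15.5 date and use the lung.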